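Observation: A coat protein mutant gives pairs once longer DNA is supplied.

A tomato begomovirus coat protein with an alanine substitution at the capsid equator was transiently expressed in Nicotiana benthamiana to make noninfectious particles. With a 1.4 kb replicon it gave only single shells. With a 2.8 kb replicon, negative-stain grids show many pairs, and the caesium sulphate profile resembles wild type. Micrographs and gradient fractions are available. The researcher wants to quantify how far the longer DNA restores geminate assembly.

Likely cause: The pairs may be doubles, with no restoration at all. A true geminate contains 110 subunits in two fused shells, each missing a pentamer where they join. Full-length DNA also allows two distinct isometric shells to pair, even when the protein cannot build that joint. Counting all pairs can thus make a wholly defective mutant look normal. Banding cannot settle the matter, because it depends mainly on the protein-to-DNA ratio.

Remedy:

1. Express mutant and wild type in the same system at both DNA lengths, with replicons that make no coat protein. Virions from a natural infection are an unsuitable control, since they are almost all geminate, whereas expressed wild type also yields doubles and singles.

2. Purify and stain everything alike. Doubles appear to split easily.

3. Sort the pairs by junction, which is the decisive step. Count a geminate (G) only where a straight dividing line spans the full width. Count two rounded outlines without it as a double (D). Tally singles (I) and ambiguous objects separately. Fix the criteria on wild-type images, then score blind.

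4. Give both G/(G + D + I) and G/(G + D). When none of n particles is geminate, quote 3/n as the approximate 95% upper limit.

5. Resolve unclear junctions by comparing two-dimensional class averages with a known geminate structure. Elongated particles tend to lie flat in stain, so a three-dimensional answer may require cryo-EM.

6. Revisit the half-length samples. Finding only singles points to a defect, provided wild type made geminates.

Interpretation: If the mutant has only doubles and singles while the control has geminates, it builds shells but fails at the interface. True geminates at wild-type frequency mean the substitution is tolerated with this DNA. Before scoring, write "paired particles" and make no claim of rescue.

Caution: The mutant evidence is sparse and qualitative, the DNA tether thought to link doubles is inferred, and the counting scheme is unvalidated. Check your assignments with a second scorer and an independent preparation.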